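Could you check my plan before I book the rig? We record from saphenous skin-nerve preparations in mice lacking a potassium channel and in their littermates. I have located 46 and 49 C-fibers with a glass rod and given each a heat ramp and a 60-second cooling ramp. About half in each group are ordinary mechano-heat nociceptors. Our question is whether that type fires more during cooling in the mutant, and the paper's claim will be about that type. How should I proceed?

Go ahead with the units you have.

Finding fibers with a rod becomes a problem when you want to describe all the cold sensitivity left in a mutant. About 50 units can easily omit a class that makes up a few percent of the population, and that class might fire hardest. Such a question calls for a separate search with ice held above warm skin. Your claim, however, concerns mechano-heat nociceptors, which make up half your sample and which the rod finds readily. An ice search would add units chosen for strong cold responses and would bias your comparison.

Classify the fibers by the same mechanical, heat and conduction velocity criteria in both groups. Include every mechano-heat unit, counting those silent during cooling as zero spikes. Check that holding temperature and ramps were alike, then compare spike counts and the proportion responding. Among responders, compare peak rate and threshold as well. Allow for fibers sharing a mouse, give confidence intervals, and word the conclusion for mechano-heat nociceptors, as you intended.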